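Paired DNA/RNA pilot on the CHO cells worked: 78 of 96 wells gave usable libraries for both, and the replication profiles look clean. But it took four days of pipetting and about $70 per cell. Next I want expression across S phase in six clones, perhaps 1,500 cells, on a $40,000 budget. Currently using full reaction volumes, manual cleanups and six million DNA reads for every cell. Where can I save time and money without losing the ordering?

Cut DNA depth first, then miniaturise and pool. You have under $27 per cell, so aim for $20 to cover failures: at your 81% yield, 1,500 usable cells means about 1,850 wells.

- Downsample the pilot to 2, 1, 0.5 and 0.25 million reads and compare cell order with the original. I expect 0.5 to 1 million to suffice with bins of 200 to 500 kb. Check earliest and latest S especially.
- Test quarter-volume reactions on one plate, ideally with a core's 384-well dispenser. Leave the DNA/RNA separation unchanged initially, since losses there are unrecoverable.
- Pool as soon as cells are barcoded and clean up the pools, which should save the most pipetting.
- Sort across S with three or four DNA-content gates, recording index data as an independent check on order.
- Include about 20 G1 cells per clone, because CHO copy number differences can mimic replication.
- Mix clones on every plate so that batch doesn't masquerade as biology.
- Try deriving CHO progression markers by fitting pilot expression against the fraction of the genome replicated, since borrowed lists can transfer poorly. If they recover the DNA order in a new paired subset from each clone, sequence only RNA from the rest.

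If the trial still costs over $20 per well, drop to 150 usable cells per clone, which allows about $33 per well and still supports smooth trends. If you only need average expression per clone, bulk RNA-seq of sorted S fractions is far cheaper.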